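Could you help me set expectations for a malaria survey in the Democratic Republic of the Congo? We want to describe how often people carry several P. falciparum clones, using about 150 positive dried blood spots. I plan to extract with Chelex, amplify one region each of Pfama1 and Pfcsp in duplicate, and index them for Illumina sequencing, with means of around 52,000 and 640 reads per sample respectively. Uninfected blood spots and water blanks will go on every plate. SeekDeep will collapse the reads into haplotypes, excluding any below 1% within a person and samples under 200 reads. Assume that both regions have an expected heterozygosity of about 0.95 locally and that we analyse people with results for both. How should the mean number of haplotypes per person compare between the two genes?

Both genes sample the same parasite clones, and with heterozygosities of 0.95, each has about a 5% chance of giving two unrelated clones the same haplotype. They should therefore resolve mixed infections equally well.

The roughly 80-fold difference in depth might seem to favour Pfama1, but your 1% cutoff discards the very rare haplotypes that its extra reads would reveal. At 640 reads, a clone making up 5% of an infection should yield about 32 reads, and one at 2% about 13, against a cutoff of six or seven. Even at the 200-read minimum, a 5% clone should yield about ten. Extra Pfcsp misses will therefore be concentrated among clones at around 1 to 2%, especially in the shallowest samples or if you require detection in both duplicates. Those clones would have to account for a large share of all haplotypes to separate the means much.

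Expect about the same mean number of haplotypes per person from both genes, with Pfcsp perhaps slightly lower.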